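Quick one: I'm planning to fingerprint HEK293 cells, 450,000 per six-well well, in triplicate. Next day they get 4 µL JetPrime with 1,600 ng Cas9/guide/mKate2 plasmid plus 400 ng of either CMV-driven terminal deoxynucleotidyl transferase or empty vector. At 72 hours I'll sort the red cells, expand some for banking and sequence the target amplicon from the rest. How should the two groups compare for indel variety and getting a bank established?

I'll start with the amounts. Both groups get 2 µg DNA with 4 µL JetPrime, a standard ratio, and the same Cas9 dose. Could red cells lack the transferase plasmid? Most would have to for the effect to vanish, but premixed plasmids enter together in many copies, so even a one-fifth share should reach most of them.

Timing looks fine too. Both proteins appear within about a day, while cutting and repair continue over two or three, so the transferase is there when ends become available.

I also wonder about toxicity or running short of cells. The transferase needs free DNA ends, and its expression fades as the plasmid dilutes, so I'd expect at most a modest growth cost. Each well should reach roughly two to three million cells, near confluence. Even with 30% red and half lost in sorting, I'd recover around 300,000 or more. Expanding half of those to a few million takes four or five doublings, so even a twofold survival penalty would add only a day or so.

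I expect clearly greater indel variety with the transferase, mainly from additional short, untemplated insertions, while controls favour a few recurrent deletions and single-base insertions. Both groups should establish banks comparably, in roughly one to two weeks.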